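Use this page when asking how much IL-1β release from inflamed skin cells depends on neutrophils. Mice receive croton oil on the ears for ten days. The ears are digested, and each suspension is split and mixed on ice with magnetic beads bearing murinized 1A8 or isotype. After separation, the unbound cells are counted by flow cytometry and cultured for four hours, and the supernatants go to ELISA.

Differences between these cultures come from what the magnet removes. Murinized 1A8 can raise monocytes when repeatedly injected into mice, which may call for a second regimen. Here it meets only harvested cells, with no marrow or circulation to supply more, so routine validation suffices.

1. Confirm neutrophil removal without using Ly6G, because bound antibody can block staining.
2. Check recovery of other cells, because beads can trap them.
3. Plate equal fractions of the starting digest to avoid enriching the remaining cells.
4. Compare IL-1β within each mouse, since the samples are paired.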